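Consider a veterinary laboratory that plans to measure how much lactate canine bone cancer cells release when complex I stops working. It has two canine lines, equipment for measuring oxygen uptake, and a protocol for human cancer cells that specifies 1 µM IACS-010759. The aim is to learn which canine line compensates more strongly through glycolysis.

The comparison requires a complete block in both lines, which a borrowed concentration cannot promise. Acute blockade takes roughly five times more IACS-010759 in B16-F10 mouse melanoma than in certain human cancer lines. That estimate rests on few replicates and establishes no species rule, so each canine line needs its own titration. Slowed growth is no substitute, because it can conceal differences in acute sensitivity.

Test concentrations on both sides of 1 µM, holding DMSO constant and no higher than 0.1%. After a basal oxygen reading, add the inhibitor, oligomycin, an independently optimized FCCP dose, and finally rotenone with antimycin A. Select the lowest concentration that eliminates FCCP-stimulated respiration.

Specificity is judged with isogenic complex I knockouts. Over 72 hours in high-glucose medium containing pyruvate and uridine, the drug should slow only parental cells relative to vehicle. In permeabilized cells, it should sharply reduce ATP synthesis from pyruvate/malate while sparing that from succinate.

If knockouts slow, revise the dose or compound. Otherwise, measure lactate at each line's own concentration, even if the two differ widely.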